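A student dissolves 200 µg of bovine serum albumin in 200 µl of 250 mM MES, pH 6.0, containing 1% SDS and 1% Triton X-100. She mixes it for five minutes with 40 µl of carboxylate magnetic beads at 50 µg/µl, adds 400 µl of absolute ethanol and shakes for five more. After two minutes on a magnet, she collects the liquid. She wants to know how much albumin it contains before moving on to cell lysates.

**1. What should she predict?**

She should expect under 20 µg, or less than 10% of the input. Predicting that most stays dissolved is tempting, because native albumin tolerates considerable ethanol and both the beads and SDS-coated protein are negative. Neither fact predicts capture well in this procedure, called SP3. Ethanol probably loosens the detergent and aggregates denatured protein onto the beads while concentrated buffer screens charge, although that mechanism is unproven.

**2. How can she check?**

She should multiply supernatant concentration by supernatant volume and divide by input mass. With about 640 µl, a 10% loss corresponds to just 0.031 µg/µl, so she needs a gel or standards containing the same buffer, detergents and ethanol. If loss appears well above 10–20%, she should first examine assay background, ethanol fraction and bead amount.

**3. Should she raise the pH for lysates?**

No. Although protocols usually recommend pH 7 or above, mammalian lysates bind well at pH 6.0, even with 100 mM N-ethylmaleimide, and mild acidity limits artificial thiol oxidation. She should shear their DNA and add the beads directly.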